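What could a glowing protein and an image-analysis program have in common? The protein reports how oxidizing a cell is, using a calibration constant. Fuse it to an enzyme and that constant can change, perhaps through strain on its structure. Anyone who keeps the old value gets answers that are too oxidizing.

The program counts blood-vessel branches, having learned from photographs of eyes and chick membranes. Shown fluorescent skin, it can mistake a single thick vessel for a network, possibly because the width and texture are unfamiliar. Each tool builds in the properties of its first subjects and projects them onto the next.

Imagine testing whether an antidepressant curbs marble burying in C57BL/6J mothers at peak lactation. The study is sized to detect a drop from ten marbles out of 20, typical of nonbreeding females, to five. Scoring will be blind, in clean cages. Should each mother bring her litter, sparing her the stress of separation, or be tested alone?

The figure of ten is the inherited calibration, and motherhood is the change that it ignores. Analogy can only raise the doubt, but the answer for this strain is known. A mother with pups buries about one marble, and a clean cage does not release the behavior. Nobody can subtract five from one, so the antidepressant would fail whatever its merits. Better calibration or counting by hand would not rescue it.

Test her alone. Keep the pups warm where she cannot hear them, let her settle for 30 minutes, and count buried marbles after another 20. Size the study from a pilot of separated mothers, and describe the outcome as burying during separation. Take dosing from mothers as well: in the limited evidence available, citalopram at 5 mg/kg daily for five days nearly eliminates their burying, yet leaves females that have never bred unchanged.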